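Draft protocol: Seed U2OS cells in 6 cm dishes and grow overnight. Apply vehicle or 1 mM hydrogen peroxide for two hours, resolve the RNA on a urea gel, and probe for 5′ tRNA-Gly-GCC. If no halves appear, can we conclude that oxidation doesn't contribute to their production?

Comments: One agent is being used to rule out an entire class of cause. When an outcome involves two events, an agent can accomplish the later one invisibly because the earlier never happens.

Here RNases must leave their inhibitor RNH1 before oxidative inhibition of the RTCB ligase can boost the yield. Peroxide only inhibits RTCB, so a blank lane could wrongly clear oxidation. Arsenite only releases the RNases, and its cleavage survives the antioxidant N-acetylcysteine (NAC). Menadione does both, and NAC abolishes its effect. Not all labs find this, so check it:

1. Treat with 100 µM menadione for two hours.
2. Include vehicle, 5 mM NAC, and menadione plus NAC.
3. Probe for halves and for precursor tRNA-Tyr fragments, which indicate RTCB inhibition.
4. Check that NAC removes the induced halves, then confirm with a non-thiol antioxidant, since NAC can react with menadione.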